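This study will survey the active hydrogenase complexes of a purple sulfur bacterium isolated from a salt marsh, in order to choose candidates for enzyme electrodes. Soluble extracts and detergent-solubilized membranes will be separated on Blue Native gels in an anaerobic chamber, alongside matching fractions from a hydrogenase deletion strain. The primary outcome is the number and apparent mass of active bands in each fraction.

The primary outcome will be scored under 100% H2. Each gel will be sealed in anoxic buffer containing 1 mM benzyl viologen, flushed at a vented gassing station, and photographed under that gas until no further bands develop. Chamber atmosphere supplies roughly thirtyfold less hydrogen, which can conceal even a principal complex and so eliminate a good candidate. Duplicates stained in chamber gas, with identical load, dye and duration, will serve only to flag forms that need high hydrogen. Because the supporting evidence concerns one enzyme, these pairs will also test its relevance here.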